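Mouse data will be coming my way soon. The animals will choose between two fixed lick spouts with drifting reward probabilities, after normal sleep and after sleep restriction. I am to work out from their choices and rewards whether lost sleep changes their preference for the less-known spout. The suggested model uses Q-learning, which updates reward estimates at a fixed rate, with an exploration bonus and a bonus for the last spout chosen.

The natural first move is to fit the suggested model once. Yet in healthy humans with four drifting options, replacing the last-choice bonus with a better-fitting, decaying trace moves tyrosine's exploration effect from about zero to a borderline decrease. If my mice share that sensitivity, one fit could mislead me in either direction.

I will zero each spout's trace every session and update both after each choice: H ← H + α(chosen − H), with chosen coded 1 or 0. Probabilities will be proportional to exp[β(μ + φU + ρH)], where μ is learned value, β consistency, φ exploration and ρ repetition.

The uncertainty bonus U needs care. With two spouts, counting alternatives sampled since the last visit merely identifies the previous choice, so I will compare other measures.

Holding U constant, I will compare α = 1 against α estimated between 0 and 1, examining leave-one-out fit and the sleep shift in φ. If that shift moves, I will fit both to simulated shifts in φ, ρ and α, alone and combined. I will use the trace if it separates them and fits the mice better, and otherwise report both.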